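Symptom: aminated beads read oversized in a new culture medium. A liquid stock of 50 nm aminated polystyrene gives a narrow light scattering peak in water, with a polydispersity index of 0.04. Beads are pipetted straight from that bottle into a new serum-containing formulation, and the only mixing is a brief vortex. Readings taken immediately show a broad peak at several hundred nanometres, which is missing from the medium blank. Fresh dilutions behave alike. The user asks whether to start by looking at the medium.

Investigate the medium, along with the bead concentration used in it. When aminated beads have been sonicated in serum-containing medium, the sonication itself may have made the aggregates, and a vortexed aliquot should be measured before the formulation is blamed. These beads have only ever been vortexed during preparation, so that cause is excluded. The narrow reading in water also shows that the stock is sound, and the blank shows that the large peak depends on adding beads.

Proceed with ordinary troubleshooting. Dilute the stock into the basal medium with serum, then into versions containing each further supplement, keeping the mixing and timing constant. Include a matching blank for each. Check the pH, try another serum lot, and test a lower bead concentration, changing one thing at a time.

Accept a condition that suits the cells and reproducibly gives one main peak near the bead size, with a polydispersity index of roughly 0.2 or less. Measure it again at the end of the intended exposure, because a good initial dispersion may not last.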